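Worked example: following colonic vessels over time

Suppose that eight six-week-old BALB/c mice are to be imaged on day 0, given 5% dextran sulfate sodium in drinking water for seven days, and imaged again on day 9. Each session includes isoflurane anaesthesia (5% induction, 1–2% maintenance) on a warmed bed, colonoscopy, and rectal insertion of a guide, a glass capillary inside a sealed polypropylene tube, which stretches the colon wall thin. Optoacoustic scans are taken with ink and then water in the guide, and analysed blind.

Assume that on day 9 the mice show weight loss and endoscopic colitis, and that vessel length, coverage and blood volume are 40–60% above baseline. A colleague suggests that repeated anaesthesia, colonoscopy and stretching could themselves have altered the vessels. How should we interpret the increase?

Your colleague's suggestion is reasonable in principle, because every mouse received both DSS and the procedures, so the comparison with baseline does not formally separate them. It helps to consider immediate and lasting effects separately.

Isoflurane dilates vessels, and stretching the wall changes their geometry and filling. However, both act on day 0 as well as day 9, with the same guide and a warmed bed, so they should largely cancel. An inflamed, thicker wall may stretch somewhat differently, which could affect the exact percentage, but that difference would itself be a consequence of colitis.

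For a lasting effect to explain the result, the single earlier session would have to leave the vessels 40–60% above baseline nine days later. Isoflurane's vascular effects wear off within hours, and minor mucosal abrasions generally heal within days. Such a large, persistent response would require substantial injury across the group, which is unlikely from a smooth guide and routine colonoscopy. By contrast, a week of 5% DSS is a strong inflammatory stimulus, and you have weight loss and endoscopy independently confirming disease.

I would interpret the increase as colitis-associated vascular change. Describe it as increased blood volume and detectable vasculature, since dilation can bring existing small vessels above the detection threshold and greater measured length need not mean new vessel growth. A plain-water group imaged on the same schedule would quantify any procedural contribution, but I would expect it to stay near baseline, and its absence does not overturn your reading.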